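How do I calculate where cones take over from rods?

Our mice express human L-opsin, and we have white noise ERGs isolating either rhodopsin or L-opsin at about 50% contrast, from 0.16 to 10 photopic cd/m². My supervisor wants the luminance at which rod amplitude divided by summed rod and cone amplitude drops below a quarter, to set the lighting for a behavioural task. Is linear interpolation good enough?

Best answer: Sort your rhodopsin responses by polarity before calculating any ratio. Around 2.5 to 10 cd/m², they can look like a cone response reflected about the baseline, rising near 15 ms and dipping near 40 ms. A peak finder calls that dip N1. Because this waveform is almost as big as the L-opsin response, your ratio could suggest that the ordinary rod response persists in bright light.

1. Make sure each luminance has two recordings per stimulus at matched mean chromaticity, plus a steady-background recording for noise.
2. Cross-correlate the ERGs with the targeted pigment's excitation, and treat the noise likewise. Using one LED's waveform can reverse the sign.
3. Do the decisive comparison. Check that each rhodopsin trace exceeds the noise, then correlate it with your dimmest rod trace and with the negated L-opsin trace from its own level. A strong positive match to the latter indicates inversion. Keep the sign of r, as squaring discards it.
4. Build the rod curves from normally shaped levels alone. Present inverted traces separately, neither turned over nor replaced by zeros.
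5. For retained levels, use the first 6 ms as baseline. Measure N1 (near 32 ms) and N2 (105 to 140 ms) from baseline, P1 (near 60 ms) from N1, and latencies from zero lag.
6. Correlate the repeats point by point. Agreement can almost vanish around 2.5 cd/m², so lean lightly on that level.

Interpolate only between retained levels. If the ratio never reaches a quarter there, say so, and report the interval where the shape changes.

These numbers come from one laboratory's anaesthetized mice, and results elsewhere are mixed. Use step 3 to see what happens in your animals before choosing the lighting.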